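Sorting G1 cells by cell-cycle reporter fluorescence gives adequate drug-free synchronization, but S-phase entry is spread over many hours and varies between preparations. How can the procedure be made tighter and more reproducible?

Sort a narrow slice of G1, since a full gate contains cells born many hours apart.

1. With a Cdt1 reporter, intensity rises with age. Collect the dimmest 10 to 20% of clearly positive, geminin-negative cells, avoiding the brightest, which include quiescent cells.
2. Standardize seeding, serum lot and feeding, harvest at 40 to 60% confluence, and gate by percentile.
3. Use a 100 µm nozzle, keep handling time and temperature constant, and replate at fixed density in warm conditioned medium.
4. Compare three adjacent gates once, using EdU pulses every two hours, and keep the tightest.

A few hours of spread will remain because G1 length varies intrinsically. If that is too much, try drug-free mitotic shake-off, at lower yield, or image cells and align them afterward to geminin onset.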